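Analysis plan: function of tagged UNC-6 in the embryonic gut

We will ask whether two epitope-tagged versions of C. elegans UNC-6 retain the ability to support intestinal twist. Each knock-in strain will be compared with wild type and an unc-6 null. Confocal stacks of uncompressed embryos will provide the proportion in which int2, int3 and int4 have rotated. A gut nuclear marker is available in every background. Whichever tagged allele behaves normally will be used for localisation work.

We will score rotation from membrane outlines and treat its direction as a separate outcome. Nuclear positions will not determine either result, because unc-6 rings with defective rotation can still have one dorsal and one ventral nucleus. Although there is no figure for the frequency of this mismatch, it could let an inactive tagged protein pass as functional.

Acquisition. Every strain will carry an intestinal mCherry membrane reporter. Embryos will be uncompressed and stage-matched at 393–441 minutes, with allowance for twitching from about 409 minutes. Each will contribute one high-resolution stack, given the intense illumination required.

Primary outcome. A scorer unaware of genotype will examine transverse projections and locate each ring's cell boundaries relative to the dorsal and ventral midlines. A ring passes when its two cells are roughly centred on those midlines. In normal rotation, the originally right cell ends up dorsal and the left cell ventral. We will report the proportion of embryos in which int2, int3 and int4 all pass.

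Controls. We expect around 80% of wild-type embryos and almost no null embryos to meet this standard. Unless most wild-type embryos do, we will review mounting, staging and scoring before analysing the knock-ins.

Direction. A second set of embryos will be filmed at lower intensity, starting before rotation. Tracking will be accepted if each left and right cell can be followed throughout and wild-type int2 consistently turns clockwise, seen from the front. Extent and direction will occupy separate columns. This is necessary because int2 completes a turn in about a third of unc-6 mutants, usually counterclockwise, and a yes-or-no entry would count those turns as normal.

Decision. We will take a tagged allele forward only if it resembles wild type in both boundary-scored completion and the direction of int2 rotation.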